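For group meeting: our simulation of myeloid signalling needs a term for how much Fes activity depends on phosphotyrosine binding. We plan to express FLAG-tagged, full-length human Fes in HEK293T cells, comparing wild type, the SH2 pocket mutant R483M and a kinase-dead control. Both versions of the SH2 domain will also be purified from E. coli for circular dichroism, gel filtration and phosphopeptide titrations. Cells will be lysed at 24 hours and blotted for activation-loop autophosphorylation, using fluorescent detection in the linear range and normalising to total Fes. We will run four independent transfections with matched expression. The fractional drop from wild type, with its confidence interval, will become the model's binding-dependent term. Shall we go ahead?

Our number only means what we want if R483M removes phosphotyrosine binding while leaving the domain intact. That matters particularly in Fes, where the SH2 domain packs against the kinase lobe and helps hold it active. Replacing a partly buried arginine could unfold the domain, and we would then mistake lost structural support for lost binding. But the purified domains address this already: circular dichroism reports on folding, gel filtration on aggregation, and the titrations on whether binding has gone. Could the mutant pass all three and still lose activity for another reason? None of them examines the surface that touches the kinase. Removing a partly buried charge from a small domain could move a few contact residues while leaving the fold intact. We cannot tell whether R483M does this, but if it does, the damage could explain anything from none to all of the drop, and more transfections would only tighten the interval around a mixed quantity.

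So we should check that surface before fixing the term. We are already making both domains in E. coli, so we can label them with ¹⁵N and compare assigned, ligand-free HSQC spectra under identical conditions, mapping shifted or missing peaks onto the active structure. Changes confined to the pocket would support using the drop as planned. Changes reaching the kinase contact would not prove it weakened, but we would then treat the drop only as a rough upper limit on the contribution of binding.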